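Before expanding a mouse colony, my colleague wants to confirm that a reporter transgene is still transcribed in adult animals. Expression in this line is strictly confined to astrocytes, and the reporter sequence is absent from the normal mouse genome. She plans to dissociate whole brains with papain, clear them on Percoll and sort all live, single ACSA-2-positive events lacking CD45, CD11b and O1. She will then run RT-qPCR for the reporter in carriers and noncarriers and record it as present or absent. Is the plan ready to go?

Yes, it is. The feature worth a second look is the broad ACSA-2 gate. In adult brain prepared this way, collecting intermediate events together with the high cells raises neuronal and endothelial markers, even after the exclusions she lists. That matters when the sorted RNA is to be read as an astrocyte expression profile, and for that purpose she would take only the high cells and check both sets of markers.

Here, however, she is asking whether a single transcript is present, and only astrocytes can make it. Neuronal or endothelial RNA cannot supply the reporter sequence. Whatever the intermediate events really are, a true reporter signal still means that astrocytes transcribed the transgene. She can follow her usual procedure.

1. Prepare carrier and noncarrier brains side by side, with the same digestion, clearing and staining.
2. Gate live singlets and exclude events positive for CD45, CD11b or O1.
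3. Set one ACSA-2 boundary using a control that lacks this antibody, and collect everything above it.
4. Extract the RNA and treat it with DNase, since the transgene's DNA is present in carriers whether or not it is transcribed.
5. Make cDNA, keeping a reaction without reverse transcriptase for each sample.
6. Amplify the reporter and an astrocyte transcript such as Aldh1l1, with a water control on the plate.
7. Call the reporter present if it amplifies from carrier cDNA while the noncarrier, water and no-reverse-transcriptase reactions stay negative for it. If neither the reporter nor Aldh1l1 amplifies, repeat the preparation, because that sample cannot answer the question.

A narrower gate and a pilot comparing gates would add work without changing what a positive result means. I would approve the plan as written, with the whole positive population collected.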